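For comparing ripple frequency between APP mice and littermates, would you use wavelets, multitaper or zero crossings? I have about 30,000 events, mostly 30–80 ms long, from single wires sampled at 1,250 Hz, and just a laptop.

I'd use Morlet wavelets. They handle short bursts well, and 30,000 events should take only minutes on a laptop if you transform snippets rather than whole recordings.

1. Cut about 250 ms of unfiltered LFP on either side of each ripple's envelope peak. Band-passed snippets pull estimates toward the middle of the passband, which can hide a group difference.
2. Run a complex Morlet transform with about six cycles, from 40 to 300 Hz in 2 Hz steps, using identical settings for every mouse.
3. Correct for the 1/f slope by dividing by a smooth background spectrum from ripple-free periods in the same behavioral state. Keep uncorrected estimates too, since the background itself may differ in APP mice.
4. Average power over the central 20 ms and find local peaks across the whole range, watching for mains noise. Take the largest between 100 and 250 Hz as the ripple frequency. Count events that peak only below that band separately, since brief gamma bursts can leak through a ripple filter. Flag events without a clear peak, and report both fractions by genotype.
5. Exclude interictal spikes, which are common in many APP lines and resemble ripples after filtering. Inspect about 50 raw events per mouse, blind to genotype.
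6. Compare per-mouse medians, or fit a mixed model with mouse as a random effect. Your statistical power depends mainly on the number of animals.

Zero crossings make a good cross-check and are the better choice for cycle-by-cycle frequency. You have only six to eight samples per cycle, so interpolate the crossing times and use the strong central cycles. If both methods show the same shift, it is unlikely to come from the estimator.

Multitaper is better for average spectra over longer stretches. On a 50 ms event, even three tapers smooth over roughly ±40 Hz.

Before running everything, test the code on synthetic bursts of known frequency added to your own baseline LFP. Also compare sleep and awake ripples separately, because their frequencies differ, and mice that simply sleep less can appear to have altered ripples.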